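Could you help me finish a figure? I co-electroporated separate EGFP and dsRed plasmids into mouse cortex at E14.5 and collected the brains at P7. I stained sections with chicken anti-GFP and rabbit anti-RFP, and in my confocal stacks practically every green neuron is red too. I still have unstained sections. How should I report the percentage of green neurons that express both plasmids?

Hold off on that percentage. Some rabbit anti-RFP antibodies also recognize EGFP, so even complete overlap could arise without co-expression. Seeing red-only neurons would not exclude this.

Stain EGFP-only tissue with your full antibody mix and image it at the same settings. If even its brightest cells stay red-negative, count as planned. If they turn red, and omitting anti-RFP removes the signal, replace that antibody, repeat the control and restain. You can also count native dsRed in your spare sections without anti-RFP, though you may miss dim cells.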